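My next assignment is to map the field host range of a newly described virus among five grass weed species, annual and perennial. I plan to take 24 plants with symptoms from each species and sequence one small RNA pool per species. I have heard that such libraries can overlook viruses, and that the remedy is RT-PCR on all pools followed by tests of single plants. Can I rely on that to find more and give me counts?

Yes. In grass weeds, screening every pool by RT-PCR finds more than sequencing does, and testing individuals gives the count. Deep libraries can miss over half of the RT-PCR detections, even when most plants in a pool are positive. For me, that would mean wrongly striking a species off the list. Nor can I calibrate on my best library, since pools of even one species with similar positive shares can differ a thousandfold in reads.

The leading explanation is poor viral small RNA yield from some infected plants, rather than dilution by healthy ones. Perhaps silencing slackens in long infections, or perhaps there is simply little virus. My procedure does not require choosing between those.

First I will set tissue aside from every plant and extract before pooling. Then I will list candidates across all five libraries, with my target included regardless. For other viruses, a convenient flag is any two of one or more contigs, over 200 reads per million, and over 60% coverage, though I will also test those meeting only one. Reads per million means mapped reads, with duplicates and up to one mismatch, over total sequenced reads, times a million.

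Next, all five pools get RT-PCR for each candidate, alongside a positive control and an extraction blank. I must sequence the products, because host sequence can give a convincing band. An unexpected host means re-extracting those plants, and a band that will not repeat is possible contamination. If the virus is insect-associated, a positive could be residue, so detection will not demonstrate replication.

Finally I will test all 24 plants in each RT-PCR-positive pool and give positives over 24 with a binomial interval. Having selected for symptoms, I cannot call that field prevalence. I will list species by confirmed detections, and mark double negatives "not detected by either method".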